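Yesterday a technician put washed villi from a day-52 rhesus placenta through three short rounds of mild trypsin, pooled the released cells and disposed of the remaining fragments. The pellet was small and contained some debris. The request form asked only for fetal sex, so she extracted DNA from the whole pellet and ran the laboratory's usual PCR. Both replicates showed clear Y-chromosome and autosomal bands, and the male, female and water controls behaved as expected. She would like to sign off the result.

She can report the fetus as male. Ending digestion after three mild rounds matters when the aim is to culture or freeze trophoblasts, because the purest and most plentiful cells can emerge in rounds four to eight. This request needed only fetal DNA, which is supplied by any nucleated fetal cell regardless of its markers or ability to attach. Maternal cells would not account for a clear Y band, and the controls support the reading. Further digestion would add nothing, so she should record the result as usual.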